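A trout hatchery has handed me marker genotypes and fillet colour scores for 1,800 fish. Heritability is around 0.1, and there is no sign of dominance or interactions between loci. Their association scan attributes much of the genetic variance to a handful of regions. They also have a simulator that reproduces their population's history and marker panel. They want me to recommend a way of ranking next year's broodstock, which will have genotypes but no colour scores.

My first instinct is GBLUP, since the trait is additive and the records are few and noisy. But those top regions suggest few QTL, and QTL number largely decides which model wins. GBLUP gives all markers the same prior variance, whereas a random forest can concentrate near large loci. With about 50 QTL, a tuned forest can come out ahead, and having only 1,000–2,000 records at a heritability of 0.1 favours it. As QTL are added, the forest loses accuracy while GBLUP hardly changes.

That expectation rests on one livestock simulation design, so I need to check it with trout linkage disequilibrium and this panel.

1. I will cross 50, 100 and 5,000 QTL with references of 1,000, 1,800 and 10,000 fish and heritabilities of 0.1 and 0.5, nesting smaller QTL and fish sets within larger ones.
2. I will calculate each locus's variance as 2p(1−p)a², with allele frequency p and effect a. Scenarios whose top regions explain a share resembling the hatchery's will count most, allowing for scans exaggerating their best hits.
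3. I will tune on a separate replicate, then fit every model to the same 20 replicates and predict a later generation. Bayesian variable selection goes in too, since it also exploits sparsity.
4. I will correlate predictions with true breeding values. For each scenario, I will report the mean paired difference from GBLUP and its standard error, the standard deviation of the differences divided by √20.
5. I will regress true on predicted values, expecting a slope near one for GBLUP and above one for the forest, whose predictions are compressed.

Any winning margin will probably be modest. If colour really reflects major genes on a polygenic background, a forest benefit is plausible but unestablished, so I will simulate that case too before recommending anything.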